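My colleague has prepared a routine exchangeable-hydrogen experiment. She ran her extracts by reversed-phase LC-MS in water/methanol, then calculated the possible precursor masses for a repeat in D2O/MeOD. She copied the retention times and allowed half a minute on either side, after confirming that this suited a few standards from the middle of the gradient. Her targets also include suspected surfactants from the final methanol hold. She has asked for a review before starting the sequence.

Copying the retention times is the natural first move, and it should work for most of her gradient targets. However, mid-gradient standards say little about the hold. Surfactants eluting there, with a polar head and a long apolar tail, can advance by up to about 10 min in deuterated eluents. They may pass the detector as sharp peaks near the gradient's end, long before her windows open.

She should start every hold target's window about two minutes before the gradient finishes and end it beyond the normal time, because some targets will stay where they were. Her peak-matching limits need the same change. The first place to inspect is the three minutes following the gradient.

She should also run late surfactant standards in both eluents, plot the retention times against each other, and only then narrow the hold windows. Support for the effect is largely limited to anionic surfactants on one column type, so her system may differ.

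Accurate mass, corresponding fragments and consistent homologue shifts should confirm each pairing. If a target seems lost, she should examine the earlier full scans before adding run time.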